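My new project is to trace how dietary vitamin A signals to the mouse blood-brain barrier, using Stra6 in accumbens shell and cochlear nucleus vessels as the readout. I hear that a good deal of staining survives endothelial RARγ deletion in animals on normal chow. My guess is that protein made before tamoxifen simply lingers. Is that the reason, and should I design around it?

Lingering protein is the likely reason, but it hasn't been demonstrated. Another receptor might sustain Stra6 or induce it slowly. I should design around the effect either way, because deleting RARγ in depleted mice almost abolishes staining after a week's refeeding, a requirement that chow obscures.

I'll therefore ask about early induction. I'll withhold vitamin A from embryonic day 14, give tamoxifen at 4 weeks, refeed 14,000 IU/kg at 5 weeks and collect at 6. I'll keep depleted knockouts and controls too, and compare each genotype's gain over its own baseline.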